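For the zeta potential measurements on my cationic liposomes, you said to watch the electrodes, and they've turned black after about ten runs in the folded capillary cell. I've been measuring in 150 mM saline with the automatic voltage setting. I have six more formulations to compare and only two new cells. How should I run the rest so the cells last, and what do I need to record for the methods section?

Measure the rest in 10 mM NaCl, because the high current in 150 mM saline is what degrades the electrodes.

1. Dilute all formulations identically, including repeats of the earlier ones, since zeta potential depends on ionic strength. Add about 9% sucrose if osmotic swelling matters, and update the viscosity and dielectric constant.
2. Take three measurements of 10 to 20 subruns, pausing 60 seconds between measurements.
3. Rinse thoroughly between formulations, and check a zeta standard before and after. Keep one cell spare.

If 150 mM is essential, use monomodal mode, reduced voltage and diffusion barrier loading.

Record the instrument, cell, medium, pH, conductivity, lipid concentration, temperature, voltage, analysis mode, dispersant constants and model (usually Smoluchowski). Report mobility and zeta potential with standard deviations and replicate numbers.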